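A class-switching culture is meant to tell you how readily mouse B cells change the antibody they make. Withdraw serum for a few hours at a time, keeping every stimulus, and fewer switch to IgE, although IgG1 looks normal. The serum was also supplying glucocorticoid hormones, which support the IgE switch.

Now take a skin yeast, Malassezia furfur, which turns tryptophan into pigment. Give it tryptophan on plain Tween 80 agar and a capable strain may stay pale, possibly because that agar has no added sulfur. On another medium, it browns.

In both cases, we provide the ingredient we were thinking about, and the rest of the medium sets the limit.

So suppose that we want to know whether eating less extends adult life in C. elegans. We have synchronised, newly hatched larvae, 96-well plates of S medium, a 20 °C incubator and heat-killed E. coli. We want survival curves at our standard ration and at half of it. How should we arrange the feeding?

Notice that we're reducing a food that has already been processed. Whatever is scarcest in it will run out first, however plentiful the rest. The bacteria are our obvious ingredient, like the stimuli or the tryptophan. The overlooked one is probably a nutrient that heat destroys. Our restricted larvae may never mature, and we'd mistake their survival for adult longevity.

Here's something you couldn't deduce. Halving heat-killed food can send larvae into dauer, an arrested stage, whereas live food can be diluted some thirtyfold. The evidence for that threshold is thin, and unlike the immunologist, we don't know what to add back.

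So raise everyone on a proven ration, wash them as young adults, and only then split them. If you must restrict larvae, first try your actual batch at 200, 100, 75, 50 and 25 percent of standard. Count adults daily for a week, and use only rations at which nearly all mature.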